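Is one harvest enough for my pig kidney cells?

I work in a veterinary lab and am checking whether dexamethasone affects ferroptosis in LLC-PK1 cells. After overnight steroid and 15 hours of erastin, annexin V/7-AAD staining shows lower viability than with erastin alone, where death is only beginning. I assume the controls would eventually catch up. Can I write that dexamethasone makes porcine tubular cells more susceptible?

Death curves with and without a glucocorticoid can cross, so an early gap does not tell you which group will fare better later. Dexamethasone weakens antioxidant defense by lowering glutathione, yet its receptor also drives production of ferritin, which stores iron. With a slow inducer like erastin, the shortage of reactive iron may eventually matter more. This is known from just one human tubular line, with iron's role unproven, so check your pig cells directly.

Leave the pretreatment unchanged and harvest about every four hours, floating cells included, until the erastin controls are largely dead. At each harvest, work out R within each replicate: the double-negative fraction with steroid and erastin divided by that with vehicle and erastin. Test for a treatment-by-time interaction. You have a reversal only if R also moves from clearly below 1 to clearly above it.

Assay glutathione, ferritin heavy chain and labile iron at both ends, with steroid-only controls. Back up any late benefit with LDH and C11-BODIPY, and verify rescue by ferrostatin-1 and deferoxamine.

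For now, you can write "increased death at 15 hours."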